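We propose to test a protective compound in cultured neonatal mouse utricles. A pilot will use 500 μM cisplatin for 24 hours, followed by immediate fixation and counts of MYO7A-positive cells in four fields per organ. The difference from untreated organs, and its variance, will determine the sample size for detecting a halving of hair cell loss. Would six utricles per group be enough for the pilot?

Before settling on six, consider that the whole calculation rests on a stain that the injury might itself suppress. Where that happens, cells still in the tissue vanish from the data. Cultures infected with a cell-fusing fluorescent virus show this: dying cells go dark while some remain attached, and are missed by fluorescence scoring.

If MYO7A fades in your utricles, the pilot will exaggerate loss. You would size the study around deaths that hadn't occurred, and a compound that preserved staining could pass as one that preserved cells. More replicates would not help.

In neonatal cochlear explants, this exposure leaves nearly all hair cells present but MYO7A barely detectable, probably by inhibiting protein synthesis. A day without drug almost fully restores it. For utricles this is only a suspicion, which the pilot should settle.

Add phalloidin and a nuclear dye, and count bundles or cuticular plates above intact nuclei without requiring MYO7A. Compare the two counts in each organ, and include a 24-hour washout group and a dose near 100 μM. Fading should appear as a MYO7A shortfall that closes after washout while structural counts stay level. Calculate your sample size from structural counts, at a dose that actually removes cells.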